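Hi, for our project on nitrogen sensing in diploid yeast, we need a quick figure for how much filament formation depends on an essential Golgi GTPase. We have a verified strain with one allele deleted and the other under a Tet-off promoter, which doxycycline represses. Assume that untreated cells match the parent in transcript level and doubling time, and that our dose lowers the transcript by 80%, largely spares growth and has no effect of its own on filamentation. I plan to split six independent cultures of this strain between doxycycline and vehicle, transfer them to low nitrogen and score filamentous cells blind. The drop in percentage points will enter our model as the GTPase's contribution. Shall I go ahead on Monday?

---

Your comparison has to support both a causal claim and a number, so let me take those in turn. The causal claim is well served, since you have excluded a direct drug effect and largely spared growth. The number also requires your vehicle cells to filament like normal yeast, and you have not measured that. They carry one allele under a foreign promoter, which need not behave like the native pair during a change in cell shape. A normal bulk transcript level cannot guarantee the right amount of protein at the right time. Nor is doubling time much comfort, when it hardly changes even with four fifths of the transcript gone.

Suppose, purely for illustration, that 65% of parental cells filament, against 30% of your untreated cells and 10% with doxycycline. You would enter 20 points when the loss was 55. Your strain may be fine, but its two arms alone cannot tell you.

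So add the wild-type parent before going ahead on Monday, treating and scoring six cultures exactly like the others. Use its filamentation as your reference, and report the untreated deficit separately from the additional drop on repression. If there is a deficit, integrate the gene with its own promoter and check for rescue, since a secondary mutation could also cause it. With rescue, enter the sum of both drops, labelled as a minimum because repression is incomplete.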